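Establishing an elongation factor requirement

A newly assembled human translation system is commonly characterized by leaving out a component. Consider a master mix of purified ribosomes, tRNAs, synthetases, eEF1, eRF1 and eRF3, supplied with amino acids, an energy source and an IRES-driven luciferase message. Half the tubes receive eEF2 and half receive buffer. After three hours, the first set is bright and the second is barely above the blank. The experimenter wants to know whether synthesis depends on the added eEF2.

The light readings answer this question. Subtract the mean of a blank without message from every value, divide the mean without eEF2 by the mean with it, and report the remaining percentage with its uncertainty across independent reactions. Verify by dilution that the bright samples lie within the instrument's linear range. A value near zero establishes the requirement, and an eEF2 titration then identifies a working dose.

More care is needed when the components left out are the release factors. During a long incubation, an unattended stop codon can apparently be read by a mismatched tRNA, giving a lengthened luciferase that still emits light. Activity then understates the requirement. Reports of this effect are inconsistent, and anyone making that omission should check their own mixture for larger products that withstand RNase A.

In the present example, eRF1 and eRF3 are in the master mix, so every tube is equipped to terminate. Ribosomes deprived of eEF2 cannot translocate efficiently and make essentially no finished enzyme. The loss of light means loss of synthesis, and no size analysis is required.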